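Feeding assays are meant to estimate how much test prey a predatory bug eats. I read that bugs given rich food on alternate visits take far fewer poor prey, even when nothing else is available. They probably coast on reserves.

Melanoma cells carry something forward too. Previously crowded cultures make poorer tumours in mice despite high viability, probably having matured and slowed. Both tests partly measure earlier living conditions.

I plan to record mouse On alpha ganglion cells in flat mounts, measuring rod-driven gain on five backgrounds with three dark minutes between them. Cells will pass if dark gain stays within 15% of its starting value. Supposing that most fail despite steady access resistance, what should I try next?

My criterion assumes that restoring a condition restores the preparation, yet living things hold on to earlier states. Each background is my rich meal or crowded dish, and the dark flash is my assay.

In primate On parasol cells, dark gain is nonlinear and slightly submaximal, and exposure appears to lift it even without significant bleaching. I may similarly reject stable cells, though in mouse that is only a suspicion.

I'll take dark responses before any background, then track drift on a repeated dim one. I'll start at the primate working level, 0.05 isomerizations per rod per second, and verify linear, repeatable responses. A pilot will also revisit darkness. If history is responsible, dark gain should shift after exposure while reference gain holds.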